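A microscopist would naturally assume that a fluorescent tension sensor missing one anchor marks zero force. Yet in living tissue it can read higher than the intact sensor, possibly because truncation alters its shape, and subtraction then implies negative tension. A reference built to do nothing can carry its own signal.

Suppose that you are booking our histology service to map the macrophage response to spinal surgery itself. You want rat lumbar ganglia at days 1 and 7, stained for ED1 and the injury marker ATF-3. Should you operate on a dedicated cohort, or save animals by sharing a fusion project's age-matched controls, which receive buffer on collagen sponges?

Those controls, like the shortened sensor, are presumed blank because the active part is missing. What remains can still contribute, and here you would record its contribution as surgical damage, overstating the operation's effect.

Collagen soaked in buffer can increase macrophages in neighbouring ganglia and nerves, although it probably touches neither. Strong ATF-3 staining would not justify using those animals, because an operation without the sponge can give equally strong staining and fewer macrophages. We recommend the dedicated cohort, with the same exposure and nothing implanted. Count ED1-positive cells per area in ganglion and nerve, and subtract naive or contralateral values to obtain the surgical effect.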